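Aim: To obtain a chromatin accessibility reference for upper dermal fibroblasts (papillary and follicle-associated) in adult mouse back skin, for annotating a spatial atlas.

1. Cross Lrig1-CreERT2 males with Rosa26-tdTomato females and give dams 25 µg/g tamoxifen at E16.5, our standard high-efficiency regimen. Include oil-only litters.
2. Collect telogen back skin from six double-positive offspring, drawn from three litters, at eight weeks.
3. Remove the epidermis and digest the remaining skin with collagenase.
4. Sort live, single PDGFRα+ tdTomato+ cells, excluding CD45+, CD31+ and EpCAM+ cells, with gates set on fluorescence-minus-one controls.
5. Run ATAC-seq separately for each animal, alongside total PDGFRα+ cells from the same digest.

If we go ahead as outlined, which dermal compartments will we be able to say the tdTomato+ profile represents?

A cell will be tdTomato positive at eight weeks if any ancestor had enough nuclear Cre to recombine the reporter once. Lrig1 is enriched in the upper dermis around E16.5, but enrichment need not mean absence below. With a regimen chosen for high efficiency, and tamoxifen persisting for a day or more, I see a real risk that weakly expressing lower progenitors also recombine. Their descendants would be just as bright as papillary cells, because Rosa26 drives the reporter regardless of the original Lrig1 level.

Even a clean initial label has more than eight weeks to spread as the skin grows and remodels around cycling follicles. The digest then pools all depths, so nothing in the outline tells me where the sorted cells lived.

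Lrig1 also labels follicular epithelium, but epidermal removal, EpCAM exclusion and PDGFRα selection should deal with that. The oil-only litters will reveal recombination without tamoxifen. Neither they nor the fluorescence-minus-one gates, however, can identify a properly induced fibroblast in the wrong layer.

I also doubt that everything labelled will reach the sorter. Dermal papilla cells are few and tightly packed, and may be released poorly by collagenase, so the follicle-associated contribution could be faint.

Comparison with total PDGFRα+ cells does not settle either issue. Greater accessibility near papillary genes would support enrichment, but a mixture containing many reticular cells could show that too. Six animals from three litters would simply reproduce the mixture.

As outlined, I could describe the profile only as that of adult fibroblasts descended from cells expressing Lrig1 in late gestation. I expect an upper dermal bias, with possible reticular and hypodermal contributions. I am unsure of their size, but confident that this design cannot assign compartments.

Before making libraries, I would section eight-week skin from each litter and count labelled PDGFRα+ cells in the papillary, follicle-associated, reticular and hypodermal compartments. If deep labelling is substantial, I would lower the tamoxifen dose and establish restriction before calling this an upper dermal reference.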